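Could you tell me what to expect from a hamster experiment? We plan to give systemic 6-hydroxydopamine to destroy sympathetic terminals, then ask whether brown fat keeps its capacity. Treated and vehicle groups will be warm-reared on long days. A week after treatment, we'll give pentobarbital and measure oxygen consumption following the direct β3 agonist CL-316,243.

Most people would worry about depleted norepinephrine, but your agonist doesn't need it. What catches my eye is how much else the treatment removes. Knock out something that serves several purposes, and the combined damage tends to be read as proof of just one. Mutants of ATG2A made to stop lipid transfer, for instance, can also fail to tether membranes, overstating the case for transfer.

Your hamsters will lose sympathetic control of the circulation as well as of fat. Mice in that condition can look severely deficient under pentobarbital with intrinsically normal brown fat, probably because their depressed heart and lungs can't meet demand. I suspect you'll see a low response too, and be tempted to call it lost capacity.

I can't be sure in hamsters, so measure them awake and compare with an anesthetized subset. An artifact of anesthesia should widen the gap in that subset. For awake runs, allow 90 minutes at thermoneutrality, give saline to assess handling, let the trace settle, and record for three hours after the agonist. Verify any deficit by respirometry on freshly digested brown fat.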